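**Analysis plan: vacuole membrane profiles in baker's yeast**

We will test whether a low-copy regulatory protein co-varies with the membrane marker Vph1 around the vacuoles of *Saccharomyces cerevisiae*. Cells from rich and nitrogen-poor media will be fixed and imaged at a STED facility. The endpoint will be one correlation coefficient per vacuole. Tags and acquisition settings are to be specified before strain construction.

The usual first choice would be dual STED. In *Hansenula polymorpha*, however, scarce Atg30 is locatable but faint and sparse in STED, even with the HaloTag that outlines Pex3 clearly. Noise weakens correlations, letting abundance changes imitate colocalisation changes.

Because transfer to our protein isn't established, we will inspect its signal in both media. We will begin with Vph1-Halo in STED, using silicon rhodamine, and a GFP-tagged regulator recorded simultaneously in confocal mode. Accepting confocal resolution, we will correlate smoothed profiles around each ring and tabulate r with regulator intensity.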